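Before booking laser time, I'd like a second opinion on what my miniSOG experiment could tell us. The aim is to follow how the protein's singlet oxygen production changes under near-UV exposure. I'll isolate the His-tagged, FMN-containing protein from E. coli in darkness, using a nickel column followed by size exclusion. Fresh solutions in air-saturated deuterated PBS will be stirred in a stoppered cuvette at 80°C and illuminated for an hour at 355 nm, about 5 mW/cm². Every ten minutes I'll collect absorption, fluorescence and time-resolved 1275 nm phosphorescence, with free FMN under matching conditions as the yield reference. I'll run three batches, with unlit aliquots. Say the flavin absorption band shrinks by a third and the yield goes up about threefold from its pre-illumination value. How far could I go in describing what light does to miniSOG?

Not far: at 80°C, you couldn't attribute that result to light modifying intact miniSOG. The likeliest explanation would be heat-driven FMN release, with bleaching of the freed flavin.

FMN is held noncovalently, and an hour at 80°C is likely to unfold much of this small plant-derived LOV domain. Bound FMN has a singlet oxygen yield of roughly 0.03, against roughly 0.5 when free, using room-temperature values. Free flavin would therefore need to account for only about an eighth of the absorbed light to triple the apparent yield. It also photodegrades to products such as lumichrome, which absorbs at 355 nm and makes singlet oxygen, so release could explain both observations. Your starting measurement may already include some free FMN.

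Unlit aliquots held at 80°C would reveal thermal release, but subtracting them wouldn't recover the native protein's response, because the lit sample would still contain unfolded protein and free flavin. The FMN reference doesn't resolve that either.

I'd run the experiment at 10–25°C, with dark controls at the same temperature. Before booking, heat an aliquot in darkness and look for loss of the structured absorption near 450 nm and a fluorescence shift from about 500 towards 530 nm. After illumination, spin-filter samples and check the filtrate for flavin. If the yield rises in the cool samples and the activity stays with the protein, you can say that light makes miniSOG a better sensitiser.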